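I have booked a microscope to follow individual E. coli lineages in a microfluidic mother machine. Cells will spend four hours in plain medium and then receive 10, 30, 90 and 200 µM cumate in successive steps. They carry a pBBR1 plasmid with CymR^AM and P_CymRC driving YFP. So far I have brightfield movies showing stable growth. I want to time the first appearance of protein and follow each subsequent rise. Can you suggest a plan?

The AM on your repressor matters here. It denotes S110G and A171V, which on pBBR1 increase uninduced expression and narrow the graded response. Cells may therefore start with YFP, and your upper steps may merge. Before imaging, change both residues back to Ser110 and Ala171, leaving P_CymRC and the codon-optimized gene otherwise intact. Check this hybrid against the evolved and canonical circuits on the same backbone in your device, since copy number could affect which is tightest. Verify the starting state by western blot and an enzyme reporter, because dark cells can still express protein.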